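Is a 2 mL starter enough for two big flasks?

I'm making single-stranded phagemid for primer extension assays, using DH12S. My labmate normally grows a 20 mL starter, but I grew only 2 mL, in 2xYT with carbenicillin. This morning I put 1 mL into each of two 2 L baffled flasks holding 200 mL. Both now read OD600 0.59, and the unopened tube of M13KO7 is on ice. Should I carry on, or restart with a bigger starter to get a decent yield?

Carry on, because your small starter has cost you only some growing time.

Expanding a small culture causes trouble when it has already been infected. With this host and helper, the amount of single-stranded DNA follows the number of cells that the phage originally entered, and diluting them afterward can wipe out production. Your helper is still in its tube. You expanded uninfected cells, and you now have the full volume at the right density.

Give each flask the normal dose of three phage per cell, which is 3 × 0.59 × 8 × 10⁸ × 200, or roughly 2.8 × 10¹¹ pfu. Allow half an hour standing at 37 °C and an hour and a half shaking. Then add kanamycin to 75 µg/mL and leave the flasks on the shaker until morning.

Reports on density and dilution aren't consistent between labs, so confirm your own yield as you would for any batch. Run proteinase K-digested particles from 1 mL on a 0.7% gel, and purify if the phagemid band is strong.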